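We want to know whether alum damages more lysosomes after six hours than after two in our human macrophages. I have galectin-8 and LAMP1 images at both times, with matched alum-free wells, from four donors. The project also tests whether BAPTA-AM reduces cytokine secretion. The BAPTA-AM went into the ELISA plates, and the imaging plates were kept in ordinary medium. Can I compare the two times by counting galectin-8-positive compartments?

Yes, you can. Galectin-8 counts can mislead when the imaged cells receive a treatment such as BAPTA-AM, which can suppress the local Ca²⁺ signals needed for recruitment while damage continues. That comparison calls for galectin-3. Your chelator went only into the ELISA plates, so it cannot have affected these images.

Count galectin-8-positive compartments per cell using the same thresholds throughout. At each time, subtract the alum-free mean from the alum-treated mean. Then compare the two-hour and six-hour values, paired by donor.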